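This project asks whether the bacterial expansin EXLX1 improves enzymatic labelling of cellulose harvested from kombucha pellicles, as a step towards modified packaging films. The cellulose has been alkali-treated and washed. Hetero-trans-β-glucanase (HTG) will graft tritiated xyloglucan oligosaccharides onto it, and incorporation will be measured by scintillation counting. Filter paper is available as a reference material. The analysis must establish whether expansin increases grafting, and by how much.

**Primary outcome.** We will calculate R = counts with expansin / counts with buffer, after subtracting matched inactive-HTG blanks from both.

**Selection of pH.** Both materials will be tested at pH 4.5, 5.5, 6 and 6.8. Working only at HTG's optimum of 5.5 would risk a false negative, because expansin's stimulation is insignificant there. We expect it to be largest at 4.5 and moderate at 6–6.8. The supporting evidence is limited, so that pattern must be checked on pellicle cellulose. We will select the pH with the greatest reproducible R and counts well above background, then estimate the effect in an independent run.

**Reactions.** In triplicate, 20 mg of cellulose will receive 20 µl of phosphate-buffered saline with or without 400–800 ng of fresh expansin. A further 10 µl will supply HTG, 1 kBq of oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). The succinate will be adjusted in an enlarged mock mixture to offset the phosphate. Sealed reactions will run for 24 hours at 22°C, within HTG's linear range, and be stopped with 30% formic acid.

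**Washing.** Samples will spend 12 hours in 6 M NaOH at 20°C, one hour in 6 M NaOH at 100°C and a night in running water before counting. Resistant vessels and face protection are required.

**Specificity.** BSA will be present throughout, since it appears to keep HTG from being immobilised on cellulose, a benefit that could otherwise be credited to expansin. Genuine stimulation persists in a large excess of BSA.

**Decision rule.** We will report stimulation if the confidence interval for R lies above 1 and the effect grows with dose, persists with additional BSA and is absent with soluble xyloglucan. Expansin without HTG must give background. A negative result will count only if the filter paper responds.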